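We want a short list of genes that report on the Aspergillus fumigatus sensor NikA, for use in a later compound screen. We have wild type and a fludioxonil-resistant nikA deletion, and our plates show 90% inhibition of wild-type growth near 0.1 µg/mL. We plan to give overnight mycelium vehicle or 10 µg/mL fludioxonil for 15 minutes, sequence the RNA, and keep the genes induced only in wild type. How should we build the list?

The list depends on the dose, so settle that first. As a rough model, write a gene's wild-type induction at concentration c as W(c) = N(c) + B(c), where N comes through NikA and B arrives by other routes. The deletion shows only B(c). Your filter therefore works only where B is near zero, which resistance on plates does not guarantee.

Your dose divided by the 90% inhibitory concentration (IC90) is 10/0.1 = 100. At that excess, expect partial induction in the deletion, so the filter would discard real NikA targets.

Before sequencing, treat both strains with vehicle and 0.1, 1 and 10 µg/mL. Measure SakA phosphorylation and a few known target transcripts against each strain's vehicle control and untreated wild type. Expect the deletion to stay flat at the lower two doses. Sequence at the lowest dose that clearly activates wild type, and apply your filter there.

Use the same medium, culture age and exposure throughout, because the sensor-dependent range can shift. Titrate later screening hits too, since these genes report on NikA only within such a range.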